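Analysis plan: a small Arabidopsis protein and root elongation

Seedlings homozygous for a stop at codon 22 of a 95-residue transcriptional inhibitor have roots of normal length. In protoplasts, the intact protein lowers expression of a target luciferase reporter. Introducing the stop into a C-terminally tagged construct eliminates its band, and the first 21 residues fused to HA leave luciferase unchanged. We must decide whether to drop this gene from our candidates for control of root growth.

The gene stays on the candidate list until we have tested plants that make none of its products. The existing line may produce a working 21-residue inhibitor. Attaching HA increases that peptide's length by over two fifths and could itself explain the inactivity. Loss of the band adds no assurance, because translation ends before the epitope.

We will begin by inspecting the transcript for everything it could encode, including the N-terminal peptide and products of later in-frame starts. We will then design a comparator lacking all of these. For protoplasts, we will mutate every in-frame start, which keeps the RNA almost unchanged. For plants, we will delete the coding region while preserving any overlapping gene.

The most important experiment comes next. One batch of protoplasts from the deletion line will be divided among wild type, the exact nonsense allele without any tag, the startless null and empty vector. Firefly luciferase will be normalized to cotransfected Renilla, and the comparison will be repeated with independent batches.

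The fraction of inhibition retained is (null − mutant)/(null − wild type). A result close to zero supports loss of inhibition. A result close to or above one means that the allele remains active, so its normal roots cannot justify dropping the gene.

We will also assay the HA fragment beside a twin that differs only in lacking the tag. Any fusion, at either end, must match its twin before we rely on it. Support for this concern is sparse and does not tell us how likely it is in plants.

Finally, we will grow deletion, nonsense and wild-type seedlings together. If roots are abnormal only in the deletion, we will test complementation with the untagged fragment. If deletion roots are also normal, the protein is unnecessary for elongation in these conditions. Meanwhile, the record will read, "Truncation had no detectable effect, but residual peptide activity has not been excluded."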